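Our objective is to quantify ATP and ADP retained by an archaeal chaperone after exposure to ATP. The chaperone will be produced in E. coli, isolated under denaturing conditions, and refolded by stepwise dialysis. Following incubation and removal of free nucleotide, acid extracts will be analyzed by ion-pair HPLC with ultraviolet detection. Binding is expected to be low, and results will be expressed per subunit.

Chaperone that has never received ATP will be extracted from every preparation, using the same handling as the treated samples. Host ATP and ADP may withstand denaturation and dialysis, so subtracting only a protein-free ATP control could inflate uptake. Treated protein will be corrected against ATP alone, and untreated protein against buffer. Each amount will be divided by that sample's recovered subunits, in moles. For both nucleotides, we will report the treated value, the untreated value, and their difference as net uptake. Such retention is sparsely documented, so no standard correction will be assumed.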